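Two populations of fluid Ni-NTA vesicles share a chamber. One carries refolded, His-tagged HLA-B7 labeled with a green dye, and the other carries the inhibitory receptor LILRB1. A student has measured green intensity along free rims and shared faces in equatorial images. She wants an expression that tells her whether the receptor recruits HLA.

Let the free membranes have background-subtracted intensities a and b. Their unresolved contact emits a + b + t, where t represents trapped protein. Thus R = I(contact)/(a + b) = 1 + t/(a + b).

Nothing in t identifies the binding partner. Refolded, labeled class I protein can trap itself across vesicles, so R above 1 does not establish LILRB1 binding. Evidence for this is limited, so measure R with HLA alone at matching loading in three preparations. Then label the receptor vesicles distinctly and report HLA–LILRB1 contacts separately, beside that baseline.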